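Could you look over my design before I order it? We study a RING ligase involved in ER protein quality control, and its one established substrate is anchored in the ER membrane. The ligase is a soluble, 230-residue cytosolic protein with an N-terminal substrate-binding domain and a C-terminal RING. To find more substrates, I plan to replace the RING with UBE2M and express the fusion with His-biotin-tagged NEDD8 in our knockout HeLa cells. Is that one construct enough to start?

Yes, go ahead with the ordinary RING replacement. The time to distrust that design is when the ligase itself crosses the membrane several times. A fusion retaining such a region can accumulate while transferring almost no NEDD8, which justifies building short cytosolic fragments alongside it from the outset.

Your ligase is small and soluble. Removing its RING already leaves a compact cytosolic binding domain, with no membrane region to trim away. The substrate's anchor does not change this, because a soluble fusion can reach the cytosolic face of a membrane protein.

Keep the binding domain whole and attach UBE2M through a flexible linker. Express it with tagged NEDD8 in your knockout line, using the unfused ligase as a baseline. Run the routine blots for expression, total NEDD8 conjugates and modification of your established substrate.

Once transfer is confirmed, purify on nickel and then streptavidin and submit the samples, including unfused UBE2M as a background control. Follow up promising hits by testing whether the intact ligase binds and ubiquitinates them.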